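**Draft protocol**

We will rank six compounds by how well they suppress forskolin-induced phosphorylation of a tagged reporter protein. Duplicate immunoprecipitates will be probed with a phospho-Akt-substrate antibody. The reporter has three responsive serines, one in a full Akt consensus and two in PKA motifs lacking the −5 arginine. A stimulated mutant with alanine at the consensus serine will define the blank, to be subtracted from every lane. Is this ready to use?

**Comments**

The blank is declared empty because nothing left in it meets a fixed standard. Genuine signal that falls short of such a standard is liable to be filed as background. This happens in functional MRI with simultaneous EEG, where the equipment, probably its cables, darkens some cortex and the software discards it as lying outside the brain.

Here the standard is the advertised motif, and the discarded material would be phosphorylation at the other two serines. Subtracting it would shrink the assay's range and exaggerate inhibition. Strong compounds could even score above 100%.

Akt-substrate antibodies can detect PKA-type sites without the −5 arginine. With three basic sites responding, expect the single mutant to retain an induced band, and establish the blank before screening.

1. Prepare the other single mutants and their combinations, including the triple.
2. Run them with wild type and the proposed blank, with and without forskolin.
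3. Divide each phospho-signal by total recovered reporter.
4. Use as the blank only a mutant whose induction has fallen to background, allowing that this may take all three substitutions.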